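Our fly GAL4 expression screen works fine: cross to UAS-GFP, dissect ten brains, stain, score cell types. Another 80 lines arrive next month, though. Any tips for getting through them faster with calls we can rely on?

I'd add a quick native fluorescence prescreen and save full staining for the lines that pass. Dissection and confocal time are usually the bottlenecks, and ten brains is more than most lines need on a first look.

1. Stagger the crosses in batches of about 20 lines a week. Expand the reporter stock now and cross its virgins to GAL4 males, so you only collect virgins from one stock.

2. Use one bright reporter throughout the screen, such as 10XUAS-myr::GFP or mCD8::GFP in attP2, since projections make cell types much easier to identify. Rear at 25°C and dissect at three to five days old, recording sex.

3. Look at three briefly fixed, unstained brains per line. Drop those that are clearly too broad or irrelevant, but stain apparent blanks if weak expression matters. If you need a full description of every line, skip this step.

4. Stain about five brains per remaining line with anti-GFP and nc82, processing them in parallel in mesh baskets or multiwell plates. Include a known driver in each batch, and check the reporter alone once for leak.

5. Mount several lines per slide in separate spacer wells and queue 20x stacks at 1 to 2 µm steps with saved settings. Reserve high magnification for ambiguous cells.

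6. Score against a fixed checklist, recording intensity, approximate cell number and the fraction of brains positive. I'd accept a cell type seen in at least four of five brains, and dissect five more when results are mixed. Agreement between hemispheres is a useful free check.

7. Have a colleague score 10 to 20 percent blind, and confirm the lines you intend to use with a fresh cross. If specificity matters, use a reporter at another insertion site for that cross, since one reporter can miss the same cells in every brain. MultiColor FlpOut helps resolve crowded patterns.

Before the flies arrive, look them up in FlyLight and Virtual Fly Brain. Many Janelia and Vienna Tile lines already have images, which could shorten your list considerably.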